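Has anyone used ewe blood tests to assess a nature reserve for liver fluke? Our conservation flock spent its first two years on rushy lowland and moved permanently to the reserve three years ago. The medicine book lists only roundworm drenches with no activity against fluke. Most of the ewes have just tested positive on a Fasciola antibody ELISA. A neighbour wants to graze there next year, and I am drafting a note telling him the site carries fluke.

Best answer: All you can tell him so far is that your ewes have met fluke somewhere. The parasite can live for years in sheep, and nothing you gave would have removed it. Much of the flock could still be positive from the lowland.

Ask the laboratory for the actual antibody values, and add egg counts or coproantigen tests. Compare animals by age and grazing history, especially any born on the reserve. Faecal positives identify live infection needing your vet's attention, but leave its origin open. In cattle, modest antibodies falling with age and sparse eggs hint at old infection. That evidence is thin, and I would not assume the pattern transfers to sheep, which can keep shedding heavily.

The deciding check is to graze seronegative sheep with no earlier exposure solely on the reserve from spring through autumn. Retest their blood at the season's end and their dung about three months later. New positives implicate the site. If all remain negative, report low risk for that year, and look again after a wetter one.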